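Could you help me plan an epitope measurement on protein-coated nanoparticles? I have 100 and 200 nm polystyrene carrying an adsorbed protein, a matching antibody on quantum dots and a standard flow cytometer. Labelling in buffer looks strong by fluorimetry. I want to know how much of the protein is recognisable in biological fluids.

Titrate the probe directly in target-depleted 50% serum, read unwashed, and compare its plateau with buffer. Expect only about 5–20% of the buffer signal, even with every epitope retained, although few targets have been examined.

Single particles are too dim, so concentrate until side scatter clears the blank and keep that concentration throughout.

Check retention by washing serum-exposed particles before labelling in buffer. Check optics by moving labelled, washed particles into serum. If both match buffer and you confirm depletion, serum is hindering binding, and buffer alone overstates recognition.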